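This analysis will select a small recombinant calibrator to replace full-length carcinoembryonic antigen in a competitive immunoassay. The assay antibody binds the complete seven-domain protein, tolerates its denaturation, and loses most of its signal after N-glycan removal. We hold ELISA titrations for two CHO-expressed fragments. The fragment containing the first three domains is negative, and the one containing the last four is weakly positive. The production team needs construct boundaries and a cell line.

A hasty choice would trim the weakly positive fragment and could yield a calibrator lacking the site recognized in the full protein. Strong binding can emerge from a domain whose parent fragment is negative, despite a shared host. Evidence for this comes from few antibodies, so we will measure all seven domains without predicting a winner.

1. We will titrate each domain alongside both fragments and intact antigen, with domain-specific controls and the antibody's original isotype.

2. Every N-glycosylation site in each reactive domain will be mutated individually, whether its glycan is complex or oligomannose. We will calculate R = mutant curve area / wild-type curve area and shortlist sites with R reproducibly below one.

3. Intact antigen will then be tested with single and combined knockouts and with the domain deleted. Unchanged binding will leave the candidate unconfirmed, because its glycans may be incidental or replaceable.

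4. Comparison with GnTI-deficient material, supported by site-specific mass spectrometry, will establish which glycan class the host must supply.

We will release boundaries and a cell line only after confirmation in intact antigen and demonstration of parallel competition curves.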